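A vector titre is meant to tell biologists how many cells will receive a gene. For BaEV-coated vectors, a titre from ordinary cells chiefly measures entry through the better of two receptors, and vastly overpromises for human cells with only the poorer one. Calibrations inherit the peculiarities of their reference material.

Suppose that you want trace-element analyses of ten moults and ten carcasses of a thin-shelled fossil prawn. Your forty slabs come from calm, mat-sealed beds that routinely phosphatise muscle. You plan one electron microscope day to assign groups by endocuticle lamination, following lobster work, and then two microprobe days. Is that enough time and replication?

Both depend on a sorting rule taken from another kind of animal, which will treat yours as equivalent. As the titre presumes a receptor, this rule presumes a thick shell's loss of laminae before moulting. Your carcass group could fill with moults, blurring any chemical difference however many replicates you add.

The evidence is limited, but prawn moults can keep even their fine inner laminae, so we cannot accept these as grounds for "probable carcass". Book the optical bench first. Identify carcasses by muscle under visible and 365 nm light. Identify moults as well-exposed bodies whose spectra at several spots match local cuticle and show no muscle, ideally with only the carapace missing. Exclude uncertain specimens, and reserve microprobe time once you know how many remain in each group.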